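In liposome assays of cysteine-free VcINDY, a bacterial sodium-coupled dicarboxylate transporter, the reducing agent TCEP at 5 mM abolishes uptake of 1 µM succinate. Treating TCEP as an inert additive would make active protein look dead.

Cysteine reduction cannot explain this, and another reductant, β-mercaptoethanol, does not inhibit. The likely explanation is that TCEP, which carries three carboxylates, binds at or near the substrate site. At 10 mM and neutral pH, it raises the wild-type protein's melting temperature by several degrees, and stabilises a binding-site mutant much less. A rival explanation for the lost uptake is acidification, since unneutralised TCEP hydrochloride can overwhelm a buffer such as 20 mM Tris at pH 7.5.

In this assay, omit TCEP, lower it to 0.5 mM, or use 0.5 to 5 mM β-mercaptoethanol. Each fully preserves uptake. Both reductants can raise uptake at these doses, so keep their concentration equal across samples.

Whether TCEP inhibits uptake by wild-type VcINDY or its relatives in the DASS/SLC13 family isn't established. For these, and for other proteins that bind di- or tricarboxylates, leave it out if you need no reductant. Otherwise, check your working dose.

Measure the final buffer pH first. Then compare initial uptake with and without neutralised TCEP, adding it at every step where you normally would, including purification and liposome preparation. Match pH, sodium and potassium, and include a protein-free control. For a binding protein, compare substrate binding instead.

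1. If both samples are active and the results match, keep that dose of neutralised TCEP. If your original stock acidified the buffer, replace it with the neutralised one.
2. If TCEP lowers activity at matched pH, omit it, or retest with a lower dose or β-mercaptoethanol.

Apply the same check to other millimolar additives with several acidic groups, and try lowering the dose first if one inhibits. Structure alone does not settle the matter: the polycarboxylates EDTA and EGTA leave VcINDY's melting temperature unchanged at 10 mM.

In melting assays, TCEP also raises the background of the thiol-reactive dye CPM, so run protein-free blanks. Using 8 µg of VcINDY per 50 µl gives a readable curve with 10 mM TCEP, although the background and TCEP's own stabilising effect remain.

Millimolar TCEP is still appropriate for SDS-PAGE or denaturing mass spectrometry, where native activity is irrelevant. When you measure carboxylate transport or binding, use it only after it passes the check.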